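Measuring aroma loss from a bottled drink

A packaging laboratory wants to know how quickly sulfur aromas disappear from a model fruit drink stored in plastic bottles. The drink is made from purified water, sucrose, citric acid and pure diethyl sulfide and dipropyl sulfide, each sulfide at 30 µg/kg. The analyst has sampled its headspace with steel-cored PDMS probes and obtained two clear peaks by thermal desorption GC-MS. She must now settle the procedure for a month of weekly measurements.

A headspace peak reflects both how much of a compound the sampler collects and how much survives to reach the detector. Survival becomes a concern when methanethiol is present. Steel-cored probes can miss that thiol and may overstate polysulfides, perhaps because it oxidizes on the metal. Such samples call for a thin-film SPME device paired with a glass-jacketed PDMS stir bar, although experience varies among laboratories and the choice needs checking with a low spike of the thiol alone.

This drink contains two stable sulfides and no thiol. There is no methanethiol to lose or convert, so the analyst should keep her PDMS probes, which are adequate and often more repeatable.

She seals 3 g of drink with internal standard in a 20 mL vial, exposes a conditioned probe to the headspace for 120 minutes at 40 °C, and desorbs as usual. She calibrates in the sugar and acid base and checks precision with replicate spikes. Dividing each week's concentration by the starting concentration gives the fraction retained.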